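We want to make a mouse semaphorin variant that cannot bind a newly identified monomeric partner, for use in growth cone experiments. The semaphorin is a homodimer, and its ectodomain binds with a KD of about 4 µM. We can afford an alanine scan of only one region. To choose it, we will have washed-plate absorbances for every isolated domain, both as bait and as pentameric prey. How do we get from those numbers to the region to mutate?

Most people would scan the domain with the highest absorbance, or the domain junctions if all were blank. But absorbance records prey left after washing and gives no KD. A semaphorin domain can be blank in both orientations yet retain roughly intact affinity when immobilised for surface plasmon resonance (SPR). Choosing a region therefore requires SPR on the blank domains too.

With partner flowing at concentration C and a fraction f of sites occupied, association balances dissociation at the plateau:

kon × C × (1 − f) = koff × f

Since KD = koff / kon, f = C / (KD + C). Response is proportional to bound mass, giving

R = Rmax × C / (KD + C).

The curve's midpoint thus supplies an affinity that can be compared between constructs. Capture biotinylated domains, ectodomain and tag-only reference in separate streptavidin cells, scaling capture by mass for equal molar loading. Bracket the midpoint with freshly gel-filtered partner at 0.4 to 40 µM, and fit the reference-subtracted plateaus.

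Do this before designing dimers or junction mutants, and spend the alanine scan on the smallest fragment that saturates with approximately the ectodomain's KD.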